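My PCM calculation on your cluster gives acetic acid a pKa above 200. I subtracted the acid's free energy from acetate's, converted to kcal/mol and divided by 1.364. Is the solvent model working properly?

The solvent model is probably fine. Your subtraction leaves out the proton released by the acid, and its aqueous free energy, about -270.3 kcal/mol, is worth 198 pKa units.

1. Take "Sum of electronic and thermal Free Energies" from both outputs, making sure both jobs used PCM water.
2. Subtract the acid's value from acetate's and multiply by 627.51, as before.
3. Add -270.3 kcal/mol. This combines the proton's gas-phase free energy (-6.28), its solvation free energy (-265.9) and the conversion from 1 atm to 1 M (+1.89), all at 298 K.
4. Divide by 1.364.

As a quick check, subtract 198.2 from your current answer and compare it with the experimental 4.76. It may still be several units high, because PCM misses the strong hydrogen bonds between water and acetate. To improve it, use SMD with a diffuse basis set such as 6-311+G(d,p), adding two or three explicit waters to both species if needed.

If you are heading on to other carboxylic acids, use acetic acid as your reference instead: pKa = 4.76 + [ΔG(new acid) - ΔG(acetic acid)]/1.364, where each ΔG is anion minus acid in kcal/mol at the same level of theory. The proton then cancels, along with much of the solvation error.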